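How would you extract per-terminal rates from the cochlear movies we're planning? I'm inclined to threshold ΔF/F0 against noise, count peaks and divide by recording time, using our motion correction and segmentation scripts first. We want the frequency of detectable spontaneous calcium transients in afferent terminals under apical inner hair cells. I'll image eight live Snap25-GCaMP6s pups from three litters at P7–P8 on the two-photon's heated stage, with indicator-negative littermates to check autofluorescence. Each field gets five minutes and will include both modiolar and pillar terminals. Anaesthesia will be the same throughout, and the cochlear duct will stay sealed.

The signal begins when an inner hair cell releases glutamate and calcium rises in an afferent terminal. A sealed duct and heated stage help preserve the conditions driving that activity. Anaesthesia may alter it, but a constant regimen gives an interpretable rate under those conditions.

Calcium then binds GCaMP6s, whose slow decay merges closely spaced spikes. That would defeat an estimate of firing rate, but the target is detectable transients, for which an unresolved burst legitimately counts once. Small events lost below the noise fall outside the same definition.

The emitted light must next be assigned to its source. Indicator-negative littermates cover autofluorescence, and two-photon sectioning limits light from other depths. Snap25 drives expression broadly in neurons, however, and efferent endings also lie beneath inner hair cells at this age. Their inclusion is a risk at segmentation, as is merging adjacent boutons. Anatomy is the best available guide to both, since terminals sharing a hair cell can be truly synchronous and correlation alone would not justify removing them.

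Movement can also carry a terminal out of its region. The existing scripts handle lateral shifts, but cannot recover a bouton that has left the focal plane, and counting that interval as observed would lower its rate. Differences in brightness are largely accommodated by ΔF/F0 and a threshold based on each terminal's noise. Imaging modiolar and pillar terminals together gives them the same animal state and recording window. Five minutes yields coarse estimates for quiet terminals, in steps of 0.2 events per minute, but does not bias them provided zero counts are retained.

The proposed method fits the aim. Correct motion, segment, calculate ΔF/F0 against a slowly varying baseline, and count peaks whose height and prominence exceed the noise threshold. Keep only regions outlining single boutons continuous with radial afferent fibres, and divide each count by that terminal's time in focus. Report the resulting rates grouped by pup, with the eight animals as the biological replicates.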